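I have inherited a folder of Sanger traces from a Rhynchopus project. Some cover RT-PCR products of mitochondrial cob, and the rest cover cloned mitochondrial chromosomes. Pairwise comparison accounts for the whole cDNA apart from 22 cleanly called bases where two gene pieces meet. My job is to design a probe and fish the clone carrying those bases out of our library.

The orphan bases sit at a junction, where diplonemids often concentrate substitution editing. That could have halted the comparison inside a clone we already own, and a cDNA-based probe might then hybridise poorly. Before ordering anything, I will read onward from the upstream match and backward from the downstream match, in transcript orientation and without gaps. I will permit only genomic A against cDNA G (A-to-I) and genomic C against cDNA T (C-to-U). If those flanks supply the 22 bases, I just move the boundaries. Otherwise, a separate piece remains possible.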